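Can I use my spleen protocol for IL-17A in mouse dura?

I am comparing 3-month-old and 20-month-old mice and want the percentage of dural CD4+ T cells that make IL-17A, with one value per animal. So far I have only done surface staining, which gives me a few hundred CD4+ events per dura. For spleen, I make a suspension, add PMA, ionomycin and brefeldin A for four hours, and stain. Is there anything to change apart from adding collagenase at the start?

Best answer: Yes, move the collagenase to after the stimulation. Dural cells are reported to survive substantially better when stimulated inside the undigested membrane. You have few events to spare, and if some subsets die more readily, your percentages could be biased as well as noisy.

Peel each dura off in ice-cold PBS and submerge it whole in RPMI with 10% serum, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and your usual brefeldin A. Give it 4 hours at 37°C in 5% CO₂. Only then digest it, using 2.5 mg/mL collagenase D and 125 µg/mL DNase I for 30 minutes at 37°C. Pipette firmly, filter at 70 µm, wash and stain as you normally would.

I would also keep brefeldin A in the digest and recover stray cells from the stimulation medium, although neither precaution has been tested.

The survival benefit is one laboratory's unquantified observation, so try both orders on a few matched duras and compare viability, live CD4+ counts and IL-17A signal. Leave your spleen protocol as it is.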